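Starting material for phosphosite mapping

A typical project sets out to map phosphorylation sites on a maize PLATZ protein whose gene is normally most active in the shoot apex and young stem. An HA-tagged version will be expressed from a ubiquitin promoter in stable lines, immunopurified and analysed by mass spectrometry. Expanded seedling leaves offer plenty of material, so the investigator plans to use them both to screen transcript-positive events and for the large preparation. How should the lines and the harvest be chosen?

Find out on a small blot which tissue contains the tagged protein before rejecting any event or harvesting in bulk. A constitutive promoter does not ensure detectable protein in every organ. In wheat, HA-tagged PLATZ1 cannot be seen in expanded seedling leaves, although they contain abundant transcript and are making it. Its 32 kDa band is visible without inhibitor in the shoot apex with its unelongated nodes at the four-leaf stage, and in stems just starting to lengthen. A maize relative could plausibly follow suit, but the harvest should rest on a direct test.

Begin with one event rich in transcript. Dissect apices with their nodes, young stems and expanded leaves, and load equal total protein from each. Run the corresponding nontransgenic tissues and an HA-positive control on the same gel. Accept only a band that fits the predicted size of the maize fusion and is missing from nontransgenic tissue.

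If the leaves show nothing, prepare protoplasts from leaves of that event. Divide them between 50 µM MG132, to inhibit the proteasome, and DMSO alone, and extract at zero, two and four hours. In wheat, the inhibitor makes the band visible at two hours and stronger at four. The same response in maize would establish that the construct yields protein and needs no rebuilding. Keep transcript-rich events until both the tissue blot and this treatment have been tried.

Transient expression is no shortcut to choosing the harvest. Freshly transfected wheat leaf protoplasts give a strong PLATZ1 signal without inhibitor, from the very construct that gives none in expanded leaves of stable plants.

Next, screen all events at one stage in a tissue with a clear band. Prefer untreated tissue for the mapping itself, since protoplast isolation and inhibitor treatment can alter phosphorylation. If leaves pass, take advantage of their bulk. If only apices and young stems pass, sow enough plants to pool those tissues and purify from them with phosphatase inhibitors present.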